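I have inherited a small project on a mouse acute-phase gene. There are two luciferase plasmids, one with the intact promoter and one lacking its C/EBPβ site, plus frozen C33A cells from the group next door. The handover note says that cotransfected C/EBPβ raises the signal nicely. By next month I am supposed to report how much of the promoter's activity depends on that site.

Can these cells use such a site at all? With HPV control regions, losing an activating C/EBPβ site does almost nothing in C33A, yet costs around three quarters of the activity in HeLa. Scarce BRM and BRG1, the SWI/SNF ATPases, might be why. My promoter could have the same dependence, though I cannot borrow the viral numbers. Reports are also inconsistent, so I need to test it.

The handover note doesn't settle anything. Excess activator can lift a promoter indirectly while the site ordinarily sits idle.

I'll start by looking up BRM and BRG1 expression in a liver-derived candidate line and blotting for activating LAP versus inhibitory LIP. Next I'll run my pair in that line, HeLa and C33A, at several DNA doses with a constant normalizer. An established activating-site mutant and its parent will go on every plate. Only where that control drops will I estimate my site's contribution.

If my mutation abolishes binding in vitro and lowers activity elsewhere while C33A stays flat, I'll report that the site's function depends on cell type.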